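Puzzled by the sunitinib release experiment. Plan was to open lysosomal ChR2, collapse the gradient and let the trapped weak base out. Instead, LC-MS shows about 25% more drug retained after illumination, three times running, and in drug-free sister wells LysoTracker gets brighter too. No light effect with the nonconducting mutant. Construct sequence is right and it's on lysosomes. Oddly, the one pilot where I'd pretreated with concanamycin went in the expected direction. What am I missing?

Your lysosomes are most likely becoming more acidic in the light, which traps more sunitinib and more LysoTracker. Lysosomal ChR2 can do this while the V-ATPase is active. The mechanism is unproven, but ChR2 conducts sodium and other cations as well as protons, and letting those out would relieve the lumen-positive voltage that restrains the pump, so extra pumping could outweigh the proton leak. With concanamycin, the pump is off and only the leak remains. That fits your pilot, although it is just one run.

To confirm this in your cells, there are three possibilities to separate:

1. The lumen acidifies during illumination, as above. Ratiometric pH should fall within a few minutes with the light on, and concanamycin should abolish or reverse the fall. The fix is to inhibit the pump before opening the channel.

2. The pH rises, then overshoots after the light goes off. This is less likely, but possible if there is a delay before your readouts. Harvest immediately, with ice-cold washes.

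3. The acidic compartment grows through swelling or, over hours, lysosome biogenesis, since ChR2 can activate TFEB. You would see larger or more numerous lysosomes, and shorter illumination should help.

One imaging session should distinguish them. Load drug-free cells with a ratiometric dextran overnight, chase for a few hours, and follow pH and lysosome size before, during and after light, with and without concanamycin. Keep blue imaging exposures brief, since they also open ChR2.

For the next release experiment, load sunitinib first, wash, and then add 50 to 100 nM concanamycin about 10 to 15 minutes before illumination, so that loading is equal. Compare light and dark, with and without inhibitor, for both constructs. Sample early, because concanamycin alone will eventually release the drug, and measure the medium as well as the cells. Sunitinib photoisomerises, so shield the extracts and integrate both isomer peaks.

To raise pH without an inhibitor, switch to the chloride pump lyso-NpHR3.0 with 594 nm light. Check first that pH rises in your cells and stays up long enough to release drug.

Include 10 to 20 mM ammonium chloride to define the releasable pool. It is also your fallback if you need release without optical control.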